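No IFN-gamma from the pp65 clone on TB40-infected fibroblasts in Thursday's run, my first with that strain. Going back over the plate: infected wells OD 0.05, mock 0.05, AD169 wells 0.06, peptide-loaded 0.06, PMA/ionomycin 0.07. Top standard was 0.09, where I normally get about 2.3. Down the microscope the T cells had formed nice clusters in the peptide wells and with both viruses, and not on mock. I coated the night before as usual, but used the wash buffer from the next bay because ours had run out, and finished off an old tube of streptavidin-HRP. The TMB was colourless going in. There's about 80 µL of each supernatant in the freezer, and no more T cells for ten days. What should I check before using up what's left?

Your ELISA has failed, so this plate says nothing yet about TB40. The top standard doesn't depend on the cells, and the clustering suggests they responded. Leave the supernatants frozen until you have a working curve.

My first suspect is azide in the borrowed wash buffer, since it inhibits HRP, followed closely by dead streptavidin-HRP. Ask your neighbours what's in the bottle. Less likely are a missed or wrong antibody, a coating error or inactive TMB, which can still look colourless. A bad standard alone wouldn't explain the blank PMA wells.

For a five-minute check, add a few microlitres of working-strength conjugate to 100 µL of TMB, using a rinse of the old tube if you still have it, alongside a known good conjugate. If only the good one turns blue, the old tube was dead. If neither does, replace the TMB.

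Then run standards and blanks on freshly coated strips with new conjugate, comparing fresh PBS with 0.05% Tween-20 against the borrowed buffer. If only the fresh buffer works, you have your cause. If both work, it was the old conjugate or a slip on the day. If neither does, check the coating buffer and replace the antibodies and standard, or borrow a working kit.

Once the top standard is back near 2.3, thaw the supernatants on ice. For AD169, peptide and PMA, dilute 25 µL into 225 µL of assay diluent. That gives duplicate 100 µL wells at 1:10, usually ample for a strong response, and leaves about 55 µL to repeat at another dilution. Run TB40 and mock undiluted, one 50 µL well per supernatant, with standards at the same volume. TB40 supplies less pp65 than AD169 and can give a weak response that dilution would hide. This varies between setups, so keep the remainder to dilute if it reads high. If Thursday's culture plate is still around, any leftover medium from the PMA wells makes a free positive control for the trial strips.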